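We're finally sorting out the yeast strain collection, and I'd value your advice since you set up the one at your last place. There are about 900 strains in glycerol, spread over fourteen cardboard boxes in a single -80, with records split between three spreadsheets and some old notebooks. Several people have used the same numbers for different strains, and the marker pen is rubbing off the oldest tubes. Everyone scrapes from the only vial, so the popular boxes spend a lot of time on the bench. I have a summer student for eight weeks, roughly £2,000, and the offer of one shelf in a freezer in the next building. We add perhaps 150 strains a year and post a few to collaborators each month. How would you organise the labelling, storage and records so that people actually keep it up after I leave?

I would build a locked-away master collection and a separate working copy, with one numbering system and one database. Put the masters in the other building, after checking that the freezer is alarmed and the shelf holds ten to twelve boxes, plus two more each year.

Give every strain a new sequential number with a fresh prefix, and never reuse one. Keep old numbers and their owners as searchable aliases, which resolves the duplicates without breaking links to notebooks. A single shared spreadsheet with protected IDs, version history and an entry form is enough, unless the lab already uses an electronic notebook with an inventory. Record genotype, background, mating type, parent, plasmids, maker, locations, verification and transfer restrictions, all under a lab-owned account.

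Allow roughly £600 for a thermal transfer printer and cryogenic labels, £900 for vials and plastic boxes, and the rest for media and checks. Get quotes first, as 1,800 vials could stretch that. Print the number on both cap and side, and store in numerical order.

Have the student spend two weeks photographing tubes on dry ice and reconciling records, starting with the fading ones. The next five go on regrowing about 180 strains a week and freezing pairs in 15 to 20% glycerol, leaving one for spot checks and handover. Freeze from patches to avoid picking an odd colony, and maintain selection for plasmids. Check markers by replica plating, saving PCR for ambiguous or important strains. If time runs short, prioritise published and irreplaceable ones. Keep the originals until the copies have revived.

For daily use, put the favourites in one box, scrape on dry ice, and post collaborators cultures grown from working stocks. Open masters only to replace those. Above all, name a curator and deputy now and let them run it for a month before you leave. Make the rule that a strain gets its number only with a record and two vials, and have your PI add strain deposits to the leavers' checklist.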